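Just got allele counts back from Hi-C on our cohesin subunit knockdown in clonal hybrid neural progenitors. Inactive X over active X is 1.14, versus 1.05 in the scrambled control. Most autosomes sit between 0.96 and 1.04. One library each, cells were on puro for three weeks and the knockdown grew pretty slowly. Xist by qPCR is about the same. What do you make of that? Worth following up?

It's worth a recount and one cheap DNA check. If those ratios use all pairs, my first suspicion is contact recovery. Cis pairs can overcount the inactive X, possibly because of how it folds, and a cohesin knockdown could change that bias, so dividing by the control won't reliably cancel it. Allele counts alone say little about folding or reactivation.

Next is a subpopulation with an extra inactive X. The difference from control is about 9%, which would take only about one cell in eleven gaining a copy. Three weeks of selection with slow growth gives a variant time to expand, and cohesin depletion can itself cause missegregation. Xist qPCR wouldn't resolve a change that small.

Library variation is third. Your autosomes scatter by about 4%, so 1.14 stands out, but with one library each you don't know how reproducible the X ratio is. The control's 1.05 could easily be mapping bias or a baseline difference in recovery.

Start by recounting with interchromosomal (trans) pairs only, at MAPQ 30 or above on both ends. Drop pairs joining the two Xs and assign each end by its own SNPs. Divide the inactive/active ratio by the same strain ratio summed over autosomes, excluding outliers. If the excess falls within the autosomal spread, that favors a contact artifact.

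If it persists, normalize each X separately to the autosomes, using unbalanced counts, to see whether the inactive X rose or the active X fell. Plot the ratio in 5 Mb bins too. A sharp step suggests a segmental copy change, while a flat shift fits either whole-chromosome gain or a general recovery difference. Check any outlying autosomes as well, since they would support aneuploidy.

Trans counts may miss a small subpopulation or respond to compaction, so also measure the allele ratio in genomic DNA from both cultures, ideally from the same harvest, using allele-specific ddPCR or deep amplicon sequencing at several X SNPs. If the DNA shows the same shift, it's copy number. If you only have fixed cells, X DNA FISH on 200 to 300 nuclei is a good alternative.

If the DNA ratios match, repeat with two or three independent transductions and a second hairpin, harvested as soon as the protein is depleted, usually within a week. A degron is cleaner if you have one. I'd pursue it if the shift repeats alongside changes in allele-specific insulation or contact decay, and otherwise let it go.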